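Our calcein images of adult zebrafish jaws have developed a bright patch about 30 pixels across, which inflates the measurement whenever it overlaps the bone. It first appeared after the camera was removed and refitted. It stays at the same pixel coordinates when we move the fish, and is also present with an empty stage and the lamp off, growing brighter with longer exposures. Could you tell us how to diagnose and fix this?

My best bet is stray light entering at the refitted camera mount. The other candidate is a cluster of hot pixels, since both build up with exposure and need no lamp.

To separate them, remove the camera, fit its opaque cap, and take a frame at an exposure that clearly shows the patch.

- If the patch disappears, it is a light leak. Reseat the adapter, check for a missing ring or uncovered port, and cover nearby LEDs. Wrapping one joint at a time in black foil will locate the leak.
- If it remains, it comes from the camera. Check that cooling is on and has stabilized, and that defect correction wasn't reset on reconnection. If it persists, send the capped frames to the manufacturer.

Meanwhile, position the jaws away from that spot. For a stable sensor defect, average about 20 dark frames at matching exposure, gain and temperature, and subtract the result from each image.

That subtraction can also rescue existing images, provided the patch was stable and unsaturated. If it varied with room lighting, exclude those pixels and measure the same anatomical region across fish, or reimage. Flat-field correction alone won't remove this added signal.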